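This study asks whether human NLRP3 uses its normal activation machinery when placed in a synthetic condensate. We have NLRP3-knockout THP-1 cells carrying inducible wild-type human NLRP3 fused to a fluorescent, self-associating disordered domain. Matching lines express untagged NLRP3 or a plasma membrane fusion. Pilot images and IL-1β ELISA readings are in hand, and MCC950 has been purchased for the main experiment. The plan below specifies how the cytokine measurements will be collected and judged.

**Governing rule.** Failure of MCC950 will not, by itself, count as evidence of NACHT-independent signaling. The drug stabilizes the closed NACHT conformation, which scaffold-driven clustering probably loosens. A wild-type fusion may therefore resist it even when treated before expression.

**Classification.** Each primed, induced line will be imaged and assayed with and without nigericin. Lines with both puncta and trigger-free release will be flagged as potentially resistant. Membrane fusions that require nigericin are predicted to be sensitive.

**Treatment.** Compounds will precede LPS and inducer by 30 minutes, and supernatants will be taken about 11 hours later.

| Compound | Action | Range (µM) |
|---|---|---|
| MCC950 | Closed-state stabilizer | 0.1–10 |
| Oridonin | Covalent | 0.5–2.5 |
| RRx-001 | Covalent | 0.1–0.5 |
| CY-09 | Reported ATP-site binder | 1.5–6 |
| G5 | Deubiquitinase inhibitor | 0.3–1.25 |

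The endpoint is 100 × treated/vehicle, using each line's own vehicle wells.

**Controls.** MCC950 must inhibit nigericin-stimulated untagged NLRP3 and the human counterpart of mouse R258W. That mutant checks that the drug can block constitutive activity on the same schedule. All compounds will also be tested on a trimerized pyrin domain, which recruits ASC without NACHT. Doses that inhibit it will be excluded as affecting priming, viability or downstream steps. A Walker A mutant of the condensate fusion will test the need for ATP binding.

**Decisions.** An MCC950-resistant fusion will be scored as NACHT-dependent if the other compounds suppress it dose-dependently and the Walker A mutation inactivates it. Resistance to the whole panel, with activity retained in the Walker A mutant, will suggest simple pyrin domain proximity. Mixed patterns will be reported as unresolved.

**Limitations.** The expectations and doses come from limited work in engineered mouse macrophages, without direct measurement of conformation or drug binding. Our titrations must establish whether the human fusion is resistant at all.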